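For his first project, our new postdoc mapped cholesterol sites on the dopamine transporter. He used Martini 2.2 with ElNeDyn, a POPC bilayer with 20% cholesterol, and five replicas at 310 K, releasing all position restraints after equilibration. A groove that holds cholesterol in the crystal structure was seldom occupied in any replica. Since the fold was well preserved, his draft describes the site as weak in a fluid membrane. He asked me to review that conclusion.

I would not call the site weak until we know that the groove kept its shape. The network acts on backbone beads only. An aromatic side chain that should pack against the core can rotate into the bilayer and obstruct cholesterol without disturbing the fold. Five replicas of one model can all share that error. I recommend the following work.

1. List the bulky residues in and beside each groove, including sites known from related transporters.

2. Map the atomistic structure to beads. For each residue, define x as the distance from its outermost bead to a core backbone bead, and record the reference value x₀.

3. Plot x through the existing runs, and flag residues that leave x₀ and remain exposed to lipid. This is the check on which the draft depends.

4. Calculate occupancy separately for native and flipped frames. The overall value is p = f·p_native + (1 − f)·p_flipped, where f is the native fraction. A small f can hide a good site.

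5. Treat a flip as artificial if experimental structures and atomistic simulations consistently show the residue inward. Leave it free if it also moves atomistically.

6. If an artificial flip changes occupancy, or native frames are too few to judge, add V = ½k(x − x₀)² for that residue. Start with k ≈ RT/σ², using the atomistic standard deviation of x. At 310 K, σ = 0.05 nm gives about 1000 kJ/mol/nm². Adjust k to match the orientation, never to fill the site.

7. Restart from the inward orientation, and keep the restraint on during both equilibration and production.

8. Confirm that x matches the reference and distant sites barely change. Report occupancy with and without the restraint.

This procedure has not been benchmarked, and a flip can also add contacts, so he must measure the effect himself. If the intact groove remains mostly empty, his conclusion may be right.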